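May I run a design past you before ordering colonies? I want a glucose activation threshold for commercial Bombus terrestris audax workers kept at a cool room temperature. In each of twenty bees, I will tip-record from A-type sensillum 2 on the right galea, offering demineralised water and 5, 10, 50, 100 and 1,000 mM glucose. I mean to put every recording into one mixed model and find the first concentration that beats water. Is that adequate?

Water-evoked firing on the worker galea depends on position, being greater in A-type sensilla 4–6 than in 1–3. Since sorting does not in practice distinguish it from the main sugar neuron's activity, it muddies thresholds drawn from all six hairs. All your recordings will come from sensillum 2, which is already among the quieter positions, so your design is adequate as written.

1. Present your water and five glucose solutions to that hair in each bee, allowing 2 s per contact and at least 3 min of rest.
2. Filter the traces at 300–2500 Hz, and count spikes in the one-second window beginning 0.1 s after the contact artefact.
3. Enter the recordings from all twenty bees into your model, with stimulus as a fixed factor and bee as a random effect.
4. Run your planned comparisons of each glucose concentration with water.

Go ahead and order the colonies, and report the lowest concentration that significantly exceeds water at post hoc p<0.05.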